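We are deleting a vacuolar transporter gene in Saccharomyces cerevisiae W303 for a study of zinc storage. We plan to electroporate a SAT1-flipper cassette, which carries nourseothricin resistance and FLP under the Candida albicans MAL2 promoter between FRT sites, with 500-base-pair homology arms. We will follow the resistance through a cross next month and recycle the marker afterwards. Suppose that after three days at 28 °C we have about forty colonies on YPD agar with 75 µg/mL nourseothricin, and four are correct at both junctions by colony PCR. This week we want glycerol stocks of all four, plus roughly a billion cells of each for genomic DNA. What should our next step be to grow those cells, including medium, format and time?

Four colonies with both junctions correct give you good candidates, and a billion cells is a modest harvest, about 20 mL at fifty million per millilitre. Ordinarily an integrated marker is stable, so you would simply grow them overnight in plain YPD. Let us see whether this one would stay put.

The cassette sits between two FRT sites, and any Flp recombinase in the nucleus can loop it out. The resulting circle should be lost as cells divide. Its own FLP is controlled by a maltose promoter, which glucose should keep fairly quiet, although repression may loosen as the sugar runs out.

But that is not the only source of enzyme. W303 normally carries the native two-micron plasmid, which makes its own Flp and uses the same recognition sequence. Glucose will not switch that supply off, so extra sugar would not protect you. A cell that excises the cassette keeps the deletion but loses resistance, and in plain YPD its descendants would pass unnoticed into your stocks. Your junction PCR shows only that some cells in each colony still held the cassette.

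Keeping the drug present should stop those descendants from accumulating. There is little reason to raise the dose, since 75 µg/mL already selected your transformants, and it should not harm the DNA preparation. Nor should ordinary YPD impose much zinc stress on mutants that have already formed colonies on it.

What remains is whether selection will work as well in a flask as it did on your plate. A clone that keeps shedding its resistance may expand slowly under the drug, and a colony after three days says little about the density it would reach overnight.

I could not tell from that alone that liquid would fare worse. It has been found experimentally with this MAL2 flipper, though the data are sparse, that the promoter leaks in S. cerevisiae, and that transformants generally do badly in nourseothricin broth even though selective plates support them. Whether marker loss explains the contrast is uncertain. A few millilitres of selective broth beside a patch would show it for your clones, but your harvest should rest on agar.

Spread each clone as broad patches covering most of a fresh YPD plate with 75 µg/mL nourseothricin, and incubate for about two days at 28 °C. Make a second plate of each so that you have cells to spare. Scrape some directly into 15% glycerol and freeze at −80 °C, then collect about a billion in water for DNA. Next month, revive the stocks on selective agar before crossing. I am fairly confident this will meet both needs while keeping the marker.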